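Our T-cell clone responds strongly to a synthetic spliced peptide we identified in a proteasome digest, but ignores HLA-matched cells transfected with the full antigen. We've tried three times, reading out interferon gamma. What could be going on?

Most likely the cells present too little of the peptide, or none. Purified 20S with concentrated substrate can make spliced products that are rare in cells, and those must still survive peptidases, TAP transport and ERAP trimming. Alternatively, your targets may express too little antigen or HLA, or have a different proteasome type from your digest. The original hit could also be a synthesis impurity or misassignment, so recheck the enzyme-free control and compare its spectrum and retention time with the synthetic peptide. A fragment cut from a faulty synthetic precursor can pass both checks, so search undigested substrate for the same junction and confirm with independently synthesised substrate. If the hit includes an artificial substrate end, which may favour splicing, extend the flanks when you reorder.

On the cell side, start by titrating peptide onto the actual transfectants, from 1 µM to 1 pM, washing before adding T cells so they can't present it to each other. No response points to the restricting HLA allele, while needing high nanomolar amounts suggests the clone is too insensitive for natural levels. Confirm antigen expression and transfection efficiency alongside.

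Next, express the ready-spliced epitope as a minigene, ideally a ubiquitin fusion. Recognition points to poor generation from the full antigen. If only an ER-targeted version works, suspect transport or cytosolic destruction. If your digest used immunoproteasome, pretreat targets with interferon gamma for 48 hours and wash well.

If it remains unclear, use targeted MS on HLA eluates with a heavy standard. A negative there, with working controls, would make me treat it as an in vitro product.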